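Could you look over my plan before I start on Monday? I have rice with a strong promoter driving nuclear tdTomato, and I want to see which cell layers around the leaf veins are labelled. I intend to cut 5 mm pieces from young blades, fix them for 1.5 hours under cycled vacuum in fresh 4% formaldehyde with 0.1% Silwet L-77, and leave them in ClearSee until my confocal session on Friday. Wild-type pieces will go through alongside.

Your plan is suitable as written. A rice blade can come out of ClearSee transparent but dark when the fixation was too little for the protein it carries. That would be a concern with mClover3, which needs its leaf surface scraped and then three hours of fixation. With mNeonGreen I would suggest live imaging, since neither scraping nor overnight fixation preserves it well enough. Your reporter is tdTomato, and like mTurquoise2 and mKOκ it is adequately preserved by the 1.5 hours you have planned.

On Monday, fix at room temperature, releasing and reapplying the vacuum five times at the outset and every 15 minutes afterwards. Give the pieces two one-minute washes in phosphate-buffered saline. Rock them gently in ClearSee at room temperature and change the solution on Wednesday. Four days is enough for young blades, so keep your booking.

On Friday, image the reporter and wild type at the same settings and depth, and record the layers in which nuclei stand out above background.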